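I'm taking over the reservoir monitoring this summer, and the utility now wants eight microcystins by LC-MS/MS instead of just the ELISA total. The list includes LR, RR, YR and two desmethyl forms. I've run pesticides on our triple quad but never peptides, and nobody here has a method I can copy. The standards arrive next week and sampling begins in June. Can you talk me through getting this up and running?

Your pesticide experience will transfer well. Start from ISO 22104 for direct injection, or EPA Method 544 if you need SPE for lower limits.

Use C18 at 40 °C and 0.3 mL/min, running 25 to 75% acetonitrile over ten minutes with 0.1% formic acid. In positive electrospray, tune on 995.6 for LR, 1045.5 for YR and 981.5 for desmethyl LR. RR and desmethyl RR are doubly charged, at 519.8 and 512.8. Quantify on 135.1 and add a qualifier each. Confirm which desmethyl isomers the utility wants, since they can co-elute and share 135.1. For [D-Asp3]MC-LR specifically, validate the weaker but more selective 539.3, with 375.2 as qualifier. Otherwise, report desmethyl LR as summed isomers.

Collect in amber glass, freeze and thaw three times to release cell-bound toxin, and add methanol before filtering to limit losses. Calibrate from about 0.05 to 10 µg/L.

Before June, check spiked reservoir water for 70 to 130% recovery. Expect ELISA totals to run higher, as they include other congeners.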